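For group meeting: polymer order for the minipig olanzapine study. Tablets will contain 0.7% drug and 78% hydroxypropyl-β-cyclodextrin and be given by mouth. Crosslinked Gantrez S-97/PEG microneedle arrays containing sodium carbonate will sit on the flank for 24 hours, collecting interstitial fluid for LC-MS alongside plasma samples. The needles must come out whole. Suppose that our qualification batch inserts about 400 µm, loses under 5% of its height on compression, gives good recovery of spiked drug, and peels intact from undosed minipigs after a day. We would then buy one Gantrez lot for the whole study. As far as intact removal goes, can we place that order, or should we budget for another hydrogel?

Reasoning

Intact removal depends on the strength of the swollen network after a day in skin. Insertion depth and dry compression say little about that, but the qualification also includes intact peeling from minipigs after the full wear period. What remains is whether dosing introduces anything that those animals lacked.

Sodium carbonate deserves attention because it reduces ester crosslinking between Gantrez and PEG and increases swelling, while alkaline conditions can promote ester hydrolysis. However, it was already in the arrays that came out whole, so its effect has been tested under the relevant conditions.

The cyclodextrin is new, and it makes up most of the tablet. Besides solubilising olanzapine, it can interact with polymers and, when concentrated, alter water uptake. That could matter if a tablet were dissolving directly against the array. These tablets are swallowed, though, and hydroxypropyl-β-cyclodextrin is very poorly absorbed from the gut. The amount reaching flank interstitial fluid should be far too small to change a covalently crosslinked gel, whatever its percentage in the tablet.

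Olanzapine does reach that fluid, and as a weak base it can associate with the polymer's acid groups. Its concentration will be tiny relative to those groups and to the physiological salts already present. Any binding would chiefly concern extraction, for which the spiked recovery is reassuring. Sedation might change how long the animals lie on their flanks, but undosed pigs also lie down during a day of wear, so this is unlikely to add a new kind of load.

The qualification result should very likely carry over to dosed animals. Place the order, ideally for the lot that was qualified, and keep the same formulation and cure. Intact removal gives no reason to budget for another hydrogel.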